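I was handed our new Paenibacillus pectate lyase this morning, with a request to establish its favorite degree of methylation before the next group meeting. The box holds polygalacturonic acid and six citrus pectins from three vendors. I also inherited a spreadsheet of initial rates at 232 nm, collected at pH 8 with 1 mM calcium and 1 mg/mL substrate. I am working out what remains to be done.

Ordinarily I would graph rate against methylation, but vendors' pectins also differ in length, which might predict my rates better. I'll measure size by size-exclusion chromatography and verify methylation. Seven products are too few for regression, so I need either about fifteen or a size-matched subset.

I also can't trust one concentration. Methylation often shifts Km much more than Vmax, so the winner could change on dilution. I'll titrate three similarly long pectins, near 0, 55 and 80% methylation, from 0.01 to 2 mg/mL, fit Michaelis–Menten curves, and compare Km and Vmax/Km.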